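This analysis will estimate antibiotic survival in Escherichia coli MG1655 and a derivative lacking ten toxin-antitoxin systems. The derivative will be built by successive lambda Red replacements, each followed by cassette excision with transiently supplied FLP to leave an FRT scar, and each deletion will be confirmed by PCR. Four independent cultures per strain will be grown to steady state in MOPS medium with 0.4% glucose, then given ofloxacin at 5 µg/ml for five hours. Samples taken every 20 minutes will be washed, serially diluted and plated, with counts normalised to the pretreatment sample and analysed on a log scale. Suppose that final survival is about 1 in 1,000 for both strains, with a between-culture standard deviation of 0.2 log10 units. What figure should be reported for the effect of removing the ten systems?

I first ask whether a method designed for single deletions carries over to ten. FLP excision relies on the cassette's two FRT sites being the only ones available, whereas this chromosome accumulates scars that can recombine with each other. Large deletions would usually be lethal, but inversions can survive. Either would disrupt the affected junctions, so I would run the flanking PCRs for all ten loci on the final strain. To mislead me here, a rearrangement would also have to cancel a real survival effect almost exactly, which seems unlikely.

The killing assay relies on comparable growth states and on survivors arising under the conditions tested. Stationary-phase carryover could impose the same floor on both strains, but steady-state growth in defined medium should have diluted those cells away. Ofloxacin at roughly 50 to 100 times the usual MIC leaves little room for small susceptibility differences, and the time course will show whether both strains reach the slow killing phase.

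The difference in mean log survival is about zero, with a standard error of 0.2 × √(1/4 + 1/4), or 0.14. With six degrees of freedom, the 95% interval is about ±0.35 log10 units.

I would report a mutant-to-parent survival ratio of about 1.0, with a 95% confidence interval of roughly 0.45 to 2.2. Removing the ten systems has no detectable effect on five-hour ofloxacin survival under these conditions, although a change of up to about twofold remains compatible with the data.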